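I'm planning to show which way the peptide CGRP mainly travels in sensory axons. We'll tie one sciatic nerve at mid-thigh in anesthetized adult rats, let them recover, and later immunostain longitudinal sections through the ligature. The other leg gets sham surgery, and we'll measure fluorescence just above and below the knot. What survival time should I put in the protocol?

With a single endpoint, ask whether the response could be slower than you assume, since a late signal gets scored as a missing one. Frog oocytes making the channel polycystin-2 look silent after the usual few days, yet give currents after a week.

Ligations can mislead that way too. In the Aplysia esophageal nerve at about 15°C, peptide staining shows nothing new after a day. It takes three to give a dependable signal, and that signal is fading on the disconnected side.

The trouble arises when a schedule is carried into a system slower than the one it came from. Yours is where it came from: peptide accumulation at a rat sciatic ligature within a day is textbook physiology. Fix at about 24 hours, compare with the sham nerve, and expect the main buildup just above the knot, toward the cell bodies.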